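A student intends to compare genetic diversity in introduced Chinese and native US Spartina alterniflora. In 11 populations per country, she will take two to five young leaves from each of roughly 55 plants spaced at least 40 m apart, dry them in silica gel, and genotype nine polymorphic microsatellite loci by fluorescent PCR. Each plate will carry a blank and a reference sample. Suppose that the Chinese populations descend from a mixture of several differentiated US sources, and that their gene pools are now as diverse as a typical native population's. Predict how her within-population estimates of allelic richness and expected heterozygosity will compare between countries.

Your student's main concern would be clonality, because Spartina spreads by rhizomes and separate stems can be one individual. If repeats were commoner in China, diversity there would look lower. However, clonal patches are usually metres to a few tens of metres across, so 40 m spacing should make repeats uncommon. Even if five of 55 plants were duplicates, expected heterozygosity would shift by well under 1%, and she would miss only the odd rare allele. A substantial bias would need a few clones to dominate whole sites, which nine polymorphic loci would readily reveal as matching genotypes.

You might also wonder whether mixed ancestry distorts the estimates. Incomplete mixing can depress observed heterozygosity, but expected heterozygosity is calculated from allele frequencies and is unaffected by that deficit. Any diversity gained through admixture is already included in your assumption that the gene pools are equally diverse.

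She should therefore find similar within-population allelic richness and expected heterozygosity in both countries, with overlapping ranges and no consistent Chinese deficit. Richness may vary more among sites because it depends more on rare alleles. She should count repeated genotypes once and rarefy to a common sample size, but neither step is likely to change that result.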